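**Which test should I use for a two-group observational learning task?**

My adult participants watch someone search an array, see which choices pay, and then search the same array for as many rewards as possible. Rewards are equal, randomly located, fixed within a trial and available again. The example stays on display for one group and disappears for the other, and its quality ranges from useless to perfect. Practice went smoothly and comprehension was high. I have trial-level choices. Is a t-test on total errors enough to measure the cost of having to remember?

**Best answer:** A t-test on total errors can show that the groups differ, but it pools people who forgot with people who approached the task differently. Once the example disappears, a minority may duplicate it, bad choices and all, however well they did on your comprehension check. They have lost no locations, yet the group mean can match what forgetting predicts.

So sort your participants first. For each, calculate the fraction of imperfect demonstrations copied exactly, and the fraction of demonstrations containing a reward that were avoided entirely. Treat one half or more as habitual, inspect the distribution, and try other thresholds. Compare how common each habit is across conditions.

Then split errors into rewarded locations omitted (M) and unrewarded locations repeated (F). Expected loss is (1−p)M + pF, with p the chance of reward at an undemonstrated location. Show the condition difference for everyone and again without habitual copiers. If little remains, that subgroup accounts for most of it, although this is no causal estimate, since condition influences membership.

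To learn why they copied, ask about their aim and test recall of places and outcomes separately.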